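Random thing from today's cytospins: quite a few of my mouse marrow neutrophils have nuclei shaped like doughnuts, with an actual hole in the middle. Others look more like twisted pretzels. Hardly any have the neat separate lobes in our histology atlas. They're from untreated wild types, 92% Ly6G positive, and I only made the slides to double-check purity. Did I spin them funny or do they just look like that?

They just look like that. Mouse neutrophils develop through a ring-shaped nucleus, whereas your atlas probably shows human cells.

- Thick doughnuts with small holes are younger cells, roughly metamyelocytes.
- Thin, smooth rings are the equivalent of human band cells.
- Twisted, pinched pretzels are the mature, segmented cells.

Healthy marrow contains all three, so your slides fit nicely with 92% Ly6G positivity. A bad spin gives smeared or burst cells rather than tidy holes.

Count both doughnuts and pretzels towards your purity, with a glance at the cytoplasm, which should be pale on a Giemsa-type stain. Mouse eosinophils and some monocytic cells can also have rings, but show orange-red granules or bluer cytoplasm, respectively. Keep your spin settings and carry on.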